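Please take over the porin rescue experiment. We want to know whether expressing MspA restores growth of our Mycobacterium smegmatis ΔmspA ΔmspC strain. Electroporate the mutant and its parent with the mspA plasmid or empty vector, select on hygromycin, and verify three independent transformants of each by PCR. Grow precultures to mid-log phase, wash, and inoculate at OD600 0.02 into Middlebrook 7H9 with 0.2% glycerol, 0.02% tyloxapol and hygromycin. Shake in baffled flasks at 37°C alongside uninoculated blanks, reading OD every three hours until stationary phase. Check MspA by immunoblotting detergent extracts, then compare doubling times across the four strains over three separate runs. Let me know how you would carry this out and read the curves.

Optical density reports scattered light, so we need to consider whether anything besides growth could separate these curves. With mycobacteria, the obvious candidate is clumping, which a change in the outer membrane might alter. Tyloxapol and baffled shaking should keep the cells dispersed, and unlike Tween 80, tyloxapol does not release oleate that could feed the mutant by a route independent of porins. The blanks cover scattering from the medium.

Could the medium hide a rescue? Glycerol can cross membranes to some extent unaided, and the mutant retains other porins, so we should expect slower growth rather than none. However, losing MspA and MspC also restricts phosphate and other hydrophilic nutrients. The two empty-vector strains will show directly whether there is a defect to rescue.

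Hygromycin deserves a thought, because restoring permeability might increase drug entry. All four strains carry resistance, though, so a large effect is unlikely. The parent with the mspA plasmid shows whether extra porin is a burden. A suppressor that activates another porin could mimic rescue, but it is unlikely to track with the plasmid across three independent transformants. The antibody may recognise the remaining Msp proteins, and the empty-vector mutant gives us that background.

For the curves, we would fit the logarithm of blank-corrected OD against time over the exponential stretch, within the instrument's linear range. With doubling times of roughly three to five hours, the sampling gives enough points. If MspA does nothing, both mutant strains should remain equally slow despite a stronger band in one. Rescue would shorten the doubling time towards the parent's, even if all cultures finish at similar densities.

I would go ahead as planned, and I am fairly confident that the risk of a misleading result is low. Faster growth of the complemented mutant, with MspA detected, would support full or partial rescue according to how much of the gap closes.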